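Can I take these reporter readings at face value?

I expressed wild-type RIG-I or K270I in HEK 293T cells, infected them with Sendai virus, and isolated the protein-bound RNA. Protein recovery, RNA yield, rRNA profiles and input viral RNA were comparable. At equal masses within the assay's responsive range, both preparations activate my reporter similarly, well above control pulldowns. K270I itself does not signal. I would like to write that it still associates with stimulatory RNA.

Yes, that conclusion is sound. The ATPase variant that calls for a different expectation is one that binds ATP but cannot hydrolyze it, such as E373Q. That protein appears to become trapped on host RNA at the expense of viral ligands. It typically brings down extra RNA, enriched for 28S, with almost no reporter activity.

Your variant is K270I, which is defective in ATP binding and does not enter that trapped, ATP-bound state. Your matching yields and rRNA profiles agree with this. Its failure to signal is no contradiction either, because the extracted RNA is detected by the reporter cells' own functional sensor.

Go ahead with the standard analysis. Subtract the control pulldown signal, express K270I activity relative to wild type at the same RNA mass, and show the variation across independent preparations. Present the yields and protein blot alongside it. You can then state that K270I recovers RNA about as stimulatory as that recovered by wild type under your expression conditions, despite being unable to signal.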